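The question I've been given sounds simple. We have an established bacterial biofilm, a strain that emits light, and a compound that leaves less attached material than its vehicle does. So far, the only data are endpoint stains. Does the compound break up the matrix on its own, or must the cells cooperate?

I need demonstrably inactive cells, and preservative azide doses can fall thirtyfold short, leaving them able to respond. My starting point is 6% (w/v) sodium azide for two hours, though that comes from just one Salmonella strain in dilute broth. I'll follow luminescence over time across 0.5–10% and select the lowest concentration sustaining background without loosening the film. After pretreatment, I'll compare compound against vehicle with and without continued azide. If washout restores blocked dispersal, cooperation is likely. Such quantities can be lethal, so I'll use the hood and keep acids away.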